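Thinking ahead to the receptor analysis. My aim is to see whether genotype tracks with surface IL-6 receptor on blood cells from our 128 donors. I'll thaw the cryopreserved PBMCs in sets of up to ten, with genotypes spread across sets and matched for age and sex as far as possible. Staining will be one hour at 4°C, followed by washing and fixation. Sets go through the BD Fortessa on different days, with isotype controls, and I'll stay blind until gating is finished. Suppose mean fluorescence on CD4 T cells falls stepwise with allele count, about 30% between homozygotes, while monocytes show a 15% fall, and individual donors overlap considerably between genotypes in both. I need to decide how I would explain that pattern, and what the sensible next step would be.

Fluorescence above background scales with bound antibody, and so with surface receptor, multiplied by the cytometer's sensitivity that day. Sensitivity can drift between runs, but it affects every donor in a set alike. Because genotypes are spread across the thirteen or so sets, drift adds scatter without any reason to produce a stepwise trend with allele count. Including set in the analysis will absorb most of that scatter.

I would explain the pattern as an additive association between genotype and lower surface IL-6 receptor, about 15% per allele on CD4 T cells and roughly half that on monocytes. Overlap between donors is expected, since genotype is only one of several influences on receptor level.

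Next I'll regress log background-subtracted fluorescence on allele count, with set, age and sex as covariates, and report the effect and confidence interval for each cell type. The sensible follow-up is to measure soluble receptor in matched plasma, alongside IL6R transcripts. More soluble receptor with unchanged transcript levels and splicing would point to increased shedding.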